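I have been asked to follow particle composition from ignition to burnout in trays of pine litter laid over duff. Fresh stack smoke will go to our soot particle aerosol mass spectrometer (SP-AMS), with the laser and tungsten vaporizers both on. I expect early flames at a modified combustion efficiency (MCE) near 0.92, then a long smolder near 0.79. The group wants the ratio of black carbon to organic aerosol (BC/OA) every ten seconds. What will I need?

Each BC point is a sum of carbon cluster ions, so my trace depends on which ones I count. In smoldering duff smoke, C₅⁺ and above supply about nine tenths of that sum, probably from organics charred by the laser. Counting everything would inflate my tail.

I'll therefore compute a second trace from C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48), which matches thermal-optical BC/OA in both flaming and smoldering smoke. The full sum works at MCE 0.90–0.94, but I can't assume either works during the transition.

That means separate parallel filters for flames, transition and smolder. I'll request NIOSH-870, correct for adsorbed vapor, and divide elemental carbon by 1.8 times organic carbon. The smoldering ratio will be near zero, so small differences deserve little attention.

I'll also switch the laser off once during smoldering. If the large clusters persist per unit OA, I'll try refitting their peaks.

My plan is to plot C₁⁺–C₄⁺, retain the full sum if it matches the filters throughout, and report the filter ratio for any phase where both miss.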